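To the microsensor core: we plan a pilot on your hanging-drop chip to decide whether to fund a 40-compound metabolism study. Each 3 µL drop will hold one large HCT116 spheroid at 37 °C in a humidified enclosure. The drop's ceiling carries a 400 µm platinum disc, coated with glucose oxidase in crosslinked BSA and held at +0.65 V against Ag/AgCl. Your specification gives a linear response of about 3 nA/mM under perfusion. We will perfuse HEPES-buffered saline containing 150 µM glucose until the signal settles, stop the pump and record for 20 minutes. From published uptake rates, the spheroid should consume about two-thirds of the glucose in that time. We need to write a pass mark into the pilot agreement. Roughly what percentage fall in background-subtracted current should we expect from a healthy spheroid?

The tempting figure is 67%, so let's see whether current will follow glucose once the pump stops. We start with 450 pmol and 0.45 nA, and hope for a fall of 0.30 nA. At two electrons per glucose, the starting current accounts for only about 3 pmol in 20 minutes, so the sensor seems to disturb very little.

But that counts only the peroxide the electrode captures. The rest escapes from the coating, and while perfusion washes it away, a stationary drop retains it. With a typical diffusivity of 2 × 10⁻⁵ cm²/s, a bare disc this size would give about 300 nA/mM of peroxide, a hundred times the glucose sensitivity. If we assume the coating cuts that to 100, just 3 µM peroxide cancels our entire expected fall. That is 9 pmol, or 2% of the glucose, and requires only about three to five molecules to escape for each one captured. Nothing in the specification excludes this, and no catalase layer is described.

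Could the spheroid clear it? Assuming a 250 µm radius, even a perfect sink would clear the drop with a time constant of about eight minutes. That would help, but the peroxide is being made continuously right beside the electrode.

We should also question the glucose loss. Uptake rates are usually measured at millimolar concentrations, whereas 150 µM is well below transporter saturation, and diffusion across a drop about a millimetre deep takes roughly ten minutes. Both would shrink the observed fall. Stopping flow can itself lower the current, but that says nothing about health.

I am fairly confident that 67% is an unsafe expectation, and these specifications support no replacement percentage. A healthy spheroid risks giving a small fall, a flat trace or even a rise. We should add catalase to the saline, including during calibration, and define passing as a reproducible fall beyond that in matched spheroid-free drops under stopped flow, fixing the percentage only after those measurements.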